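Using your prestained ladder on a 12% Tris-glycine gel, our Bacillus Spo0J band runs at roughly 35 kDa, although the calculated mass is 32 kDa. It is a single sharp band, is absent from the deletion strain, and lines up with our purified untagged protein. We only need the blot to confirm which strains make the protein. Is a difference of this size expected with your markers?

Yes, an apparent mass of 35 kDa for a 32 kDa protein is within the normal range. Prestained markers give approximate sizes, because the attached dye changes their migration and the effect varies with the gel and buffer system. Proteins also run slightly differently from their calculated masses depending on their charge and how much SDS they bind, so differences of around 10% are common.

Your controls identify the band more convincingly than any ladder could. It disappears in the deletion strain and runs with purified untagged Spo0J, so you can go ahead and score your strains. Keep the wild type and deletion on each blot, and use a total protein stain such as Ponceau S to show that negative lanes were loaded and transferred. In the legend, simply say that Spo0J migrates at approximately 35 kDa.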